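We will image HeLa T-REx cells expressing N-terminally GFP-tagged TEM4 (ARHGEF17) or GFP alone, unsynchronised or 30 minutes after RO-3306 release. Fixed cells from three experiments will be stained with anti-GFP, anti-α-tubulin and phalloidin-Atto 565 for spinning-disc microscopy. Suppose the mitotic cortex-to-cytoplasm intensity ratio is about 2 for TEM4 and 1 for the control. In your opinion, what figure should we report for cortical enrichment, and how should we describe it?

I first ask what these methods rely on. Cortex-to-cytoplasm ratios suit rounded cells with a distinct rim and a broad interior, and mitotic HeLa cells provide both in an equatorial section. GFP alone reading 1 argues against geometry or general staining artefacts producing a doubled rim.

GFP tagging works best on proteins whose tagged end is dispensable for targeting. TEM4 binds actin through its N-terminal region, so I wonder about interference. But masking that region would most likely weaken cortical binding, and misfolding would tend to give diffuse signal or aggregates. To overturn this result, the tag would have to create cortical affinity that GFP itself lacks. That seems unlikely when an actin-binding protein is appearing at the actin-rich cortex.

The cortex is also thinner than the optical resolution, so I would treat the number as an intensity ratio, which probably understates the local concentration.

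I would report about twofold enrichment: “GFP-TEM4 was enriched at the mitotic cortex in fixed HeLa cells, with a cortex-to-cytoplasm intensity ratio of about 2, compared with about 1 for GFP alone.” I would use background-subtracted values, define the cortex by phalloidin, and show the spread across the three experiments for unsynchronised and released cells separately.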